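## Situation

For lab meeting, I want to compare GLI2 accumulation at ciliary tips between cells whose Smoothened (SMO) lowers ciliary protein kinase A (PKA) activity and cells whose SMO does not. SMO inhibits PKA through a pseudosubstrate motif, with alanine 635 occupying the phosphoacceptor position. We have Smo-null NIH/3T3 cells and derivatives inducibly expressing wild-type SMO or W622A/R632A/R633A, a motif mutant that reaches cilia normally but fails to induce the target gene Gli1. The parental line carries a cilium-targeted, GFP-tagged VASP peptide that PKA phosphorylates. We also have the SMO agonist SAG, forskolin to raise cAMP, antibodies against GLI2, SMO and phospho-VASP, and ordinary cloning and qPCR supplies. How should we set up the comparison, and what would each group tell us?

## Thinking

The easy design calls wild type the PKA-lowering group and the triple mutant the non-lowering group. But what do I actually know about that mutant? It reaches cilia and fails to induce Gli1. Treating Gli1 as a stand-in for PKA works when the pathway switches on or off as a whole, and a motif mutation might separate its branches.

Could the mutant still lower ciliary PKA activity? From background knowledge, active SMO can also couple to Gi and drive the cAMP-raising receptor GPR161 out of cilia. Neither obviously needs this motif. Ciliary PKA activity might therefore fall without enough direct inhibition to activate GLI, though results differ between labs on whether such mutants still lower it. If GLI2 then reached the tips, I would wrongly call its accumulation independent of PKA. Failed trafficking is already excluded, but this risk survives.

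Would A635S be a safer negative? It should turn the pseudosubstrate into a substrate that PKA phosphorylates and releases, but it could leave those same cAMP routes intact. Cloning it would not settle the assignment. Smo-null cells are my secure negative, and the reporter can classify the mutant, provided the derivatives retain its GFP signal.

Resting phospho-VASP may be too faint to show a decrease, so I would use a brief, submaximal forskolin challenge. Forskolin is itself known to block GLI2 tip accumulation, which means scoring GLI2 on separate coverslips without it.

Wild type should show lower phospho-VASP and more tip GLI2 with SAG, while null cells should show neither. If the mutant leaves phosphorylation high, it is the comparison I wanted. If it lowers phosphorylation and accumulates GLI2, both events are insufficient for Gli1 induction. If it lowers phosphorylation without accumulating GLI2, the motif supplies something beyond the measured decrease. I cannot confidently predict which will happen.

I will run null, induced wild-type and induced mutant cells with and without SAG, measuring ciliary phospho-VASP relative to GFP, tip GLI2 and Gli1 in parallel. Wild type versus null is the main comparison, and the mutant stays unassigned until the reporter places it.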